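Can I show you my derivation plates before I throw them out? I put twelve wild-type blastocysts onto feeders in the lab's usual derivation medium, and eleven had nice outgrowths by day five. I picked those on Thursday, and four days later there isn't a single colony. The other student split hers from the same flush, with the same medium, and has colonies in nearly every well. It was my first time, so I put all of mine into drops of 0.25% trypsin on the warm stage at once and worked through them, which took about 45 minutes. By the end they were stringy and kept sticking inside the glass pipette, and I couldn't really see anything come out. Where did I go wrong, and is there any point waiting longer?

Almost certainly they spent too long in trypsin. Outgrowths need only about three to five minutes, and 45 minutes on a warm stage will destroy most of the cells. The stringiness was DNA from lysed cells, which probably glued any survivors inside the pipette. Eleven outgrowths from twelve is very good, and the other student's colonies clear the embryos and medium, so you have just one step to fix.

Don't throw the plates out yet. Feed them for another four or five days, since a few survivors can take a week to show, though I wouldn't expect much. If you kept the original wells, feed those too, because cells left behind sometimes regrow. Look for small, bright, smooth-edged domes, and discard the plates if there are none by about day ten after picking. I'd arrange the next flush now.

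Next time, have the feeder wells ready with fresh medium and handle only one or two outgrowths at once. Rinse each in PBS, put it in a small drop of trypsin at 37°C and start a timer. Look at three minutes, and as soon as the cells loosen, add several volumes of serum-containing medium. If your derivation medium is serum-free, use trypsin inhibitor or a serum wash, because it won't stop the digestion reliably. Pipette gently into a few small clumps of roughly five to ten cells, and transfer them to one feeder well. Using 0.05% trypsin or Accutase gives you more leeway while you're learning.

Rinse the glass pipette with serum-containing medium before breaking up the clumps so they don't stick, and watch them leave the tip under the microscope. If you keep losing them, digest in a round-bottom 96-well plate and transfer the whole quenched volume with an ordinary tip, changing the medium next morning. You should see colonies in two to four days. Before then, practise on ordinary ES colonies with the other student watching, which costs no embryos.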